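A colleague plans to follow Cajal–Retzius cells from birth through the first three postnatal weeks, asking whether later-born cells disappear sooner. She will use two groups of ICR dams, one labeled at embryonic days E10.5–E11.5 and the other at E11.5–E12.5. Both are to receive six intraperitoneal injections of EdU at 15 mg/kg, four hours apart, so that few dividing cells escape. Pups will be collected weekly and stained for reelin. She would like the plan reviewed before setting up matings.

Change the E11.5–E12.5 group to four injections of 15 mg/kg, six hours apart. In ICR mice, frequent injections on that day, probably at the very spacing she proposes, leave almost every pup stillborn or abandoned. Her later group could be gone before the postnatal series had begun.

The E10.5–E11.5 group can keep its six injections at four-hour intervals. Somewhat more than half of those pups reach adulthood, so she should breed enough to absorb losing about two in five. She is also right to use separate dams for each day. The mistake lies in assuming that a schedule tolerated on one day will be tolerated on the next.

Is the lighter schedule sure to work? She can rely on it to yield labeled pups that grow to adulthood. It does not come with an established survival rate, and she should not assume that it marks every Cajal–Retzius cell born that day. Her question can be answered by following the labeled cells across ages, so the plan should go ahead with the later group's schedule changed.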